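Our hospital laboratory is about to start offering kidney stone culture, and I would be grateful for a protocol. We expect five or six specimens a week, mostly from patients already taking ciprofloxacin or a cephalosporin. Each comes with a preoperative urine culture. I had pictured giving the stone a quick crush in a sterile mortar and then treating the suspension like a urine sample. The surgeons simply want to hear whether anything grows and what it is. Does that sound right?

I would change the crush, because it affects whether you get growth at all. Your patients' stones may hold few survivors, and a 10 µL inoculum from 1 mL needs about 100 CFU/mL to give one colony. Organisms left inside coarse fragments never reach the agar. Brief hand grinding could lose something like a quarter of your positives, whereas a short burst of bead beating appears to liberate more cells than it kills.

1. Use spare fragments to find the shortest run on your bead beater that gives a slurry. Start from 15 seconds at about 8,000 rpm, since instruments differ.
2. Weigh the specimen into a reinforced tube with sterile metal beads and 1 mL of sterile buffer. Phosphate-buffered saline with 30% glycerol is suitable. Prepare a blank tube without stone.
3. Beat for a single cycle. Chilling and spinning afterward are not thought necessary for culture.
4. Spread 10 µL on blood agar and 10 µL on MacConkey agar, and do the same for the blank.
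5. Incubate at 37°C in 5% carbon dioxide for 48–72 hours.
6. Multiply the colonies on a plate by 100 to get CFU/mL. Identify even one or two colonies, because urine reporting thresholds would discard the very positives you have gained.
7. Compare each isolate with the blank and the patient's urine. The same species in urine supports true recovery, while an unmatched environmental organism suggests contamination.

The size of the advantage is not firmly established, and thorough grinding might narrow it. To check locally, randomize equal masses from each stone to beater and mortar, and compare the stones positive by only one method with an exact McNemar test. Expect heavily colonized stones to grow either way.

Tell the surgeons that these conditions miss anaerobes and some fastidious organisms, and that nobody yet knows whether the extra detections predict infection after surgery.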